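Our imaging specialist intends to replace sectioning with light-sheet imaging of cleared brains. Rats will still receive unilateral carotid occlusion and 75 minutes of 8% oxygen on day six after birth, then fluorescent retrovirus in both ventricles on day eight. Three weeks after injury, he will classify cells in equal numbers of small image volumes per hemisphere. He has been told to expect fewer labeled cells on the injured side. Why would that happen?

That side does hold fewer labeled cells, however they are imaged. Conventional retroviruses mark only dividing cells, and the injury most likely leaves fewer of those available, although losses after infection or poorer delivery may play a part.

Equal volumes will therefore give him unequal samples. He should measure R, injured over contralateral counts in matched volumes, 48 hours after injection and at endpoint. Multiplying each fate's injured-to-contralateral percentage ratio by the same region's endpoint R gives its count ratio. I recommend revising the plan to try about 1/R times as many injured-side volumes at endpoint.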